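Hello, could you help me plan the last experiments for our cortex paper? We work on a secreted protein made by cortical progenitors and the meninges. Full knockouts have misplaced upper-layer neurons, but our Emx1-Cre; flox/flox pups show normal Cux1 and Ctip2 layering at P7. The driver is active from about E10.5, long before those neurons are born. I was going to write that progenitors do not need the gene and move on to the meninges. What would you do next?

I would hold that sentence, because even Emx1-Cre could spare enough progenitors to sustain a secreted signal. Start by quantifying the floxed exon in progenitors sorted around E15.5. Then breed to hGFAP-Cre, with Cre-only controls, and score the upper layers. It acts later but could reveal misplacement that your first cross concealed. Other groups have had varying outcomes, so see whether this applies to your allele. Pending proof of almost complete loss, write: "We detected no layering defect in Emx1-Cre mutants at P7; a progenitor requirement is not ruled out."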